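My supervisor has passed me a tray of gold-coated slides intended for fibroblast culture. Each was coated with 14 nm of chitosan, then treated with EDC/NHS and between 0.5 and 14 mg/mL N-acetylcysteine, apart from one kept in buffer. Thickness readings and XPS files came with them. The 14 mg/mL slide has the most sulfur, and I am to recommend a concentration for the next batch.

That top slide might have lost its chitosan. The layer is merely adsorbed, and abundant thiol can apparently take its place on the gold, so sulfur alone cannot decide this.

I'll start by comparing thickness and gold signal against the buffer slide. Thinning with rising gold disqualifies a condition even without gold-bound sulfur, which shows up later. Any 162 eV thiolate peak disqualifies it too. Only then will I scale each intact slide's sulfur by its 164 eV share and recommend the smallest concentration that reaches the plateau.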